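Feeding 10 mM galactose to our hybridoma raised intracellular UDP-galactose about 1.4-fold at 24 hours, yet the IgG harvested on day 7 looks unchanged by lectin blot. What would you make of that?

I wouldn't conclude that the feed failed yet. A 1.4-fold rise in UDP-galactose is modest and might move galactosylation by only a few percentage points, which a lectin blot could easily miss. It suggests that galactose is getting in, provided the rise holds across replicates.

The quickest test is to purify the IgG you already have, treated and control, and run released glycans by HILIC or reduced heavy chain by LC-MS. Comparing G0F, G1F and G2F will also show whether the control had much room to improve. If blots are your only option, use ECL or RCA-I on a dilution series of purified, denatured IgG, with a β-galactosidase-treated negative control. Treat with neuraminidase first, since sialic acid can mask galactose, particularly from ECL.

If the glycans really are unchanged, timing is my next suspect. You measured the precursor on day 1, but the harvest pools a week of secretion, and the rise may not have lasted. Measure residual galactose and UDP-galactose on days 1, 3 and 5, and refeed if they fall. Hybridomas are often dying by day 7, so collect IgG on day 3 or 4 too, while viability is high.

The other possibility is that galactose transfer is limiting. The galactosyltransferase needs manganese, and ammonia buildup impairs its activity by raising Golgi pH. For the next run, I'd compare untreated cells, 10 mM galactose, galactose with 1 µM manganese chloride, and both with 1 mM uridine, in triplicate. A response to manganese points to enzyme activity, while a further gain with uridine points to precursor supply. Watch growth with uridine, keep glucose around 1 to 2 g/L to limit competition for uptake, and reduce glutamine if ammonia is high.

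If none of that helps and you simply need highly galactosylated material, treat the purified IgG with β1,4-galactosyltransferase, UDP-galactose and manganese.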